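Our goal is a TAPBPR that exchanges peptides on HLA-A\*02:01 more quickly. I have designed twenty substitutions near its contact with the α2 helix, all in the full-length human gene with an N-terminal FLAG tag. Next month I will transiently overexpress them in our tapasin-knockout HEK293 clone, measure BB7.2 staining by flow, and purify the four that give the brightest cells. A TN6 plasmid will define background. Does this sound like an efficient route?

Replace the native transmembrane domain and tail with the HLA-G transmembrane domain in all twenty constructs and your controls. This lets TAPBPR reach the surface and ties rescue to recognition of folded MHC-I, which editing requires.

In your present format, expect TN6 to give staining broadly comparable to wild type. Although it loses binding to folded molecules, it probably still chaperones immature ones within the cell. Subtracting it would erase real signal, and your brightest four might simply be good chaperones.

Let empty vector define background. Before the panel, compare wild type and TN6 under both anchors using (mutant − vector)/(wild type − vector) on the BB7.2 fluorescence. You want high native TN6 rescue to fall to about zero in the chimera. If it persists, the screen cannot be read as editing. Use FLAG staining to track both surface and total protein.

Then purify ectodomains of the best chimeras and monitor fluorescent peptide loading by polarization. Fit one exponential per TAPBPR concentration, and choose winners by the slope of apparent rate versus concentration.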